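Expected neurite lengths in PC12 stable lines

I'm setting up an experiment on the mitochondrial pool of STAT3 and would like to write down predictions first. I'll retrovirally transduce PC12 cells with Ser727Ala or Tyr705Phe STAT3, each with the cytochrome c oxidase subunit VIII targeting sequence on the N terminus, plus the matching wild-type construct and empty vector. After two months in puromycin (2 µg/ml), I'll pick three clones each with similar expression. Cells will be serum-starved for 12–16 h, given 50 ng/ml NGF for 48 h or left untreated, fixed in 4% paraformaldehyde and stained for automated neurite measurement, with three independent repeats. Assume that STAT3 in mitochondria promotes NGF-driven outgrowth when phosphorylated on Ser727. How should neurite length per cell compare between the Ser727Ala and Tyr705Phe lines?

Under the stated assumption, the mutants differ at the residue that matters. Mitochondrial Tyr705Phe retains Ser727 and can support outgrowth, whereas Ser727Ala cannot be phosphorylated there.

Incomplete import could leave some STAT3 in the cytosol, where Tyr705Phe might interfere with ordinary STAT3 signalling. The subunit VIII presequence is generally efficient, however, and NGF signals to STAT3 in PC12 cells mainly through Ser727, with little Tyr705 phosphorylation. Reversing the ranking would require a substantial stray pool with a strong opposing effect, which is unlikely. Fractionation would help support the eventual claim about location.

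Endogenous STAT3 remains in every line, so Ser727Ala will not abolish outgrowth. It will fall below empty vector only if it competes with the native mitochondrial protein. That is plausible for a targeted construct added to a small pool, but the comparison between mutants does not depend on it, because only Tyr705Phe adds functional protein.

PC12 clones also vary in NGF responsiveness, particularly after two months of selection. This could blur a modest effect, but three expression-matched clones per construct give reasonable protection, and there is no clear reason for the variation to favour Ser727Ala.

After 48 hours of NGF, neurite length per cell should be shorter in the Ser727Ala lines than in the Tyr705Phe lines. Tyr705Phe should resemble targeted wild type, with both probably above empty vector, while Ser727Ala should lie at or below empty vector. Without NGF, all lines should have few, short neurites and differ little.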